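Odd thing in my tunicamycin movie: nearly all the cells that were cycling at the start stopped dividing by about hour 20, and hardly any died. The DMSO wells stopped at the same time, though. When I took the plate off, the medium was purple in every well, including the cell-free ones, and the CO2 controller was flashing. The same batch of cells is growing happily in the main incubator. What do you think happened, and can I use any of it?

The CO2 supply to the microscope chamber almost certainly failed. Without it, bicarbonate medium turns alkaline and phenol red goes purple, and that pH can stop division. The purple cell-free wells, stalled DMSO controls and healthy incubator cells all fit.

You can't use this run to conclude that tunicamycin arrests cells or fails to kill them. If the controller log shows when CO2 dropped, earlier frames may be usable as pilot data. Don't use hour 20 as the cutoff, since pH would have risen well before divisions stopped. Without a log, keep the movie just for tuning your tracking.

Note the alarm code, then check for an empty cylinder or closed valve, which is likeliest. If supply pressure is fine, look for kinked, disconnected or waterlogged tubing, then a badly seated chamber lid or humidifier cap. Steady bubbling in the humidifier, if yours has one, shows gas is getting that far. If gas flows and the alarm persists, have the sensor checked.

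Before repeating with fresh cells, run a medium-only plate overnight at 37 °C and 5% CO2, and confirm its colour matches one kept in the main incubator. Check the colour again a few hours into the real run. If the repair will take time, use a CO2-independent medium, after confirming that your cells divide normally in it. Adding HEPES alone is unlikely to hold for a movie this long.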